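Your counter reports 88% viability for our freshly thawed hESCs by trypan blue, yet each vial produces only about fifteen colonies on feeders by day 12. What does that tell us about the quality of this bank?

It tells you that the bank is recoverable, but probably inefficiently, and the 88% says little about its quality. Trypan blue only shows which cells have intact membranes at the moment of counting. Many hESCs pass that test and then die by apoptosis or fail to attach over the next day. Counts are also unreliable if the cells are in clumps.

How poor fifteen colonies is depends on what went in. From a few dozen clumps it is respectable. From a million cells it is low, although common after conventional slow freezing without ROCK inhibitor. Similar results across vials suggest a systematic cause, most likely death after plating, followed by damage during freezing or storage, then weak feeders or medium.

To separate these, thaw one vial quickly, dilute it dropwise and divide it between two small feeder wells, giving one 10 µM Y-27632 for the first 24 hours. Plate some unfrozen hESCs on the same feeders if you have them. Check attachment the next day and count undifferentiated colonies around day 7. A severalfold gain with inhibitor means the bank is usable with a better thaw protocol. If the unfrozen cells also struggle, replace the feeders and bFGF. If only the thawed cells do badly, even with inhibitor, suspect the freeze or storage history.

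In that case, pool the healthy colonies from two or three vials, expand them and make a new bank from actively growing cultures. Cool at about 1°C per minute in 10% DMSO and transfer to nitrogen the next day. Go back to an earlier passage if the survivors grow poorly or differentiate.

Before relying on either bank, check mycoplasma, identity, OCT4 or TRA-1-60 expression and karyotype. Include a test for 20q11.21 gain, because heavy cell loss can favour this variant and routine karyotyping usually misses it. For future banks, record colonies per vial and days to first passage as your measures of recovery.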